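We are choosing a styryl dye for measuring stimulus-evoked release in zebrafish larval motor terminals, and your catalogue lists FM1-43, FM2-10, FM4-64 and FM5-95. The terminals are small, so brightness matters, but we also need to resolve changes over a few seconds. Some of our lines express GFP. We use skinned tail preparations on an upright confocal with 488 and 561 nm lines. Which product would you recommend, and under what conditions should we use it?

We recommend FM4-64 for your GFP lines, excited at 561 nm and collected above 640 nm. Without GFP, choose the brighter FM1-43 at 488 nm. FM2-10 and FM5-95 leave membranes faster, but their weaker staining is a drawback in small terminals.

As starting conditions:

1. Load with 10 µM dye in 45 mM potassium saline for one to two minutes.
2. Wash for ten minutes in low-calcium saline with 1 mM ADVASEP-7 to reduce background. Keep ADVASEP-7 flowing during stimulation, since dye lingering after fusion can make release look slower.
3. Restore calcium and block contraction with 10 µM tubocurarine.
4. Stimulate at 10 to 20 Hz, imaging at 1 to 2 frames per second with low power and a pinhole near 2 Airy units.

Include an unstimulated recording to measure bleaching. Evidence for continuous ADVASEP-7 is mixed and may not apply to zebrafish, so compare destaining with and without it. If FM2-10 still destains faster in GFP-negative larvae, clearance is incomplete.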